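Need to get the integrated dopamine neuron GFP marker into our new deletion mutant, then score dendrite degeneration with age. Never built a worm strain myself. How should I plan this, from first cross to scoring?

Cross the marker in, following GFP by eye and the deletion by PCR. Allow three weeks at 20°C, and first check that they're on different chromosomes, since linkage means screening more animals.

1. Mate N2 males to marker hermaphrodites.
2. Cross about ten green sons to three mutant L4s.
3. Single green L4 hermaphrodite progeny and let them self.
4. Single about 40 green F2s, genotyping after they lay. Keep deletion homozygotes with entirely green broods (about 1 in 12), plus marker-homozygous wild-type siblings as controls.
5. Reconfirm and freeze both.
6. Pick L4s, transfer adults daily while laying, and image about 30 per genotype on adult days 1, 5 and 10, in three replicates.

Score the four CEP dendrites blind for blebs, breaks and loss, counting each worm as one observation. Your marker may well be harmless, but some integrated transgenes disturb neuron development when homozygous, so if dendrites already look abnormal on day 1, recheck both genotypes with one marker copy.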